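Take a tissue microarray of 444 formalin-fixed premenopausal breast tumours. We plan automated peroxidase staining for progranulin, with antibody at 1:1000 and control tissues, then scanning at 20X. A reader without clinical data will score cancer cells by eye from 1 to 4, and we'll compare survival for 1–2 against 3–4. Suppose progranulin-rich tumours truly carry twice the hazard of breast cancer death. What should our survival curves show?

Let's start with how many deaths we have to work with. Follow-up isn't specified, so we'll assume ten years, roughly equal groups and 25% breast cancer mortality in the progranulin-poor group. Doubling the hazard squares the surviving fraction, so 75% survival becomes about 56%. That gives us roughly 150 deaths, or 130 after losing some cores. The standard error of the log hazard ratio is then about 0.18, against a true effect of 0.69, which is comfortable room.

Next we ask whether the stain could run out of range. Peroxidase deposits level off at high antigen levels, so rich and very rich tumours may look alike. But we pool scores 3 and 4 anyway. Saturation would only hurt if it pushed progranulin-poor tumours over the boundary between 2 and 3. Nothing about a 1:1000 dilution suggests that, and the control tissues and spread of scores would reveal it. At 20X, pixels of roughly half a micrometre easily resolve cancer cells 10 to 20 micrometres wide, so we can generally distinguish them from stained macrophages and stroma.

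Then we allow for tumours put in the wrong group through core sampling, fixation or borderline calls by eye. The reader has no clinical data, so these errors should mostly mix the groups. If we swap 10% each way, the hazards become about 1.9 and 1.1, a ratio near 1.7. Swapping 20% gives about 1.5. Erasing the difference would take nearly random scoring, which is unlikely.

So we should see the curve for scores 3–4 fall below that for 1–2, with an observed hazard ratio of roughly 1.5 to 1.8, somewhat short of the true 2. On our assumptions, ten-year survival would be about 59% against 72%. The log-rank test will probably be significant, although fewer deaths or very unequal groups would make that less certain.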